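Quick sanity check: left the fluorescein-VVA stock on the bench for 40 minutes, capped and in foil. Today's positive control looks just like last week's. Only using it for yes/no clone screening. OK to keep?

Yes, keep it. Forty minutes at room temperature is well within what fluorescein-VVA tolerates, and comparable to an ordinary staining incubation. The foil protected the dye, and your unchanged positive control shows that it's working well enough for yes/no screening.

Put it back in the fridge, protected from light, and carry on at your usual dilution with your usual positive and negative controls. There's no need to retitrate or repeat today's samples.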